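# Measure the proton-transfer rate of vesicle-trapped pyranine

The fluorescence of protonated pyranine (HPTS) decays more slowly inside POPC vesicles than free in water. Assuming the bulk excited-state proton-transfer rate of about 9 ns⁻¹ can therefore overestimate the trapped dye's apparent rate nearly twofold and make encapsulation look like a protein effect. Dye left outside the vesicles hides the slowdown, so remove it and measure the trapped dye's own rate.

1. Rehydrate 5 mg POPC in buffer containing 2 mM HPTS, and extrude through 100 nm pores.
2. Remove external dye on a Sephadex G-25 NAP-10 column, after any protein reconstitution.
3. Excite at 400 nm and record the decay at 470 nm.
4. Fit the initial decay for an effective rate, accounting for the instrument response. A reasonable first try is to start near 5 ns⁻¹ and let the rate float.
5. For protein experiments, use identically loaded, protein-free vesicles as a workable baseline. Vesicles with inactive ATP synthase can already differ slightly.

Dye interacting with the membrane is a possible cause, but this isn't established. The lumenal solution could instead be responsible, through concentrated dye, magnesium pairing or local pH and buffering. Fitting near the instrument's time resolution could also widen the apparent gap. The steps apply whichever cause is right.

To check another system, compare filtered vesicles, dilute dye in water, and lipid-free loading solution at lumenal pH in a thin cell, using one instrument and fitting method. If dye in water fits well below 9 ns⁻¹, correct the instrument response or fit first. If all three give about 9 ns⁻¹, even after refiltering, use that rate. Otherwise, use the vesicles' measured rate. An equally slow loading solution can explain the slowdown without membranes. Slowing only in vesicles points to encapsulation but doesn't prove binding.

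The slowdown occurs in roughly 130–140 nm POPC vesicles loaded with 2 mM dye, in succinate and magnesium buffers at 24 °C, with or without ATP synthase. Its pH range is uncertain, and it isn't established for other lipids, sizes, loadings, salts or temperatures. Slower decay does not make trapped dye a surface probe: activating ATP synthase leaves its decay essentially unchanged, while transfer from membrane-tethered C12-HPTS speeds up severalfold. Use 1 mol% C12-HPTS for such interfacial questions.

The bulk rate remains right for dilute dye in plain water at room temperature. Steady-state pH measurements calibrated in the same vesicles and buffer need no rate correction. When your result depends on the trapped dye's kinetics, filter the vesicles and use the rate you measure.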